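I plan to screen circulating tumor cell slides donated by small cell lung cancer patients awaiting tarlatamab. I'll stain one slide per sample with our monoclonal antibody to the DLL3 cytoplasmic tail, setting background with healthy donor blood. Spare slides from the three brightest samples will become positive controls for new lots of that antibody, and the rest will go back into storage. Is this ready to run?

You're sorting samples by a single recognition site, which can miss variants that lack it. Listeria screens lose true members of a strain this way, when some isolates have dropped the marker gene used to find them. With DLL3, altered splicing can apparently leave cells tail-negative while tarlatamab still binds their extracellular domain.

That does harm when someone takes a negative to mean that the drug has no target. You, however, are choosing controls for this very antibody. Some unstained samples may well carry a variant, but they would be useless as positive controls whatever the reason for their darkness. Identifying them couldn't change which three you pick.

Go ahead as written. Compare the slides at the same imaging settings, and keep the spares from your three brightest samples.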